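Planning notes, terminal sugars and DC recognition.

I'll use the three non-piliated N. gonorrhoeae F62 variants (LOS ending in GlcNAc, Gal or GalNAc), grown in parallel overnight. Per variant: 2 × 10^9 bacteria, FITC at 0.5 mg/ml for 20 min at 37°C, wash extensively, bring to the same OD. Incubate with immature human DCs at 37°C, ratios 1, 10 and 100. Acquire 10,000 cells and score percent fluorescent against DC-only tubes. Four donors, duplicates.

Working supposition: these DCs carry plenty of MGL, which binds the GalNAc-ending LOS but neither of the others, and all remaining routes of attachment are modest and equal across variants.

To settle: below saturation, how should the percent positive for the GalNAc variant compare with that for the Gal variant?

FITC couples to free amines, mostly on bacterial proteins, and a DC scores positive once it carries enough labelled bacteria, bound or internalised, to exceed the DC-only gate. Below saturation, more efficient capture therefore gives more positive cells. MGL is a calcium-dependent lectin that recognises terminal GalNAc, so in ordinary calcium-containing medium it gives that variant an extra route of attachment on top of those all three share.

Could labelling spoil the ligand? The nitrogen of GalNAc is acetylated and does not react with FITC, and the hydroxyls that MGL binds are left intact. The variants also offer essentially the same proteins for labelling, so one terminal sugar should make little difference to brightness or to the number of bacteria at a given OD.

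The GalNAc variant should therefore give a higher percent positive than the Gal variant, which should sit near the GlcNAc variant at the modest shared level. The gap will probably be clearest around ratio 10. At ratio 1, few bacteria are available and both percentages will be fairly low, while at 100 the GalNAc variant may approach the ceiling and let the Gal variant narrow the difference. The size of the gap will vary with each donor's MGL expression, but its direction should be the same in all four.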